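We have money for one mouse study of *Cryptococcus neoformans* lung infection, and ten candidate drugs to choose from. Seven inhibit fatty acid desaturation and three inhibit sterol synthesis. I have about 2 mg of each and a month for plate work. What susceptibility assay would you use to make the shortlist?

You're using a simplified environment to predict performance in a living one, so ask what the simplification takes away. A response that needs a background signal will look feeble without it. Young mice, for example, approach their mother when the floor smells of home, but often freeze on clean bedding, probably because it is unfamiliar.

For your yeast, the background signal is carbon dioxide. Tissue holds about 5%, while standard testing uses air, so your best candidate could finish last.

A desaturation inhibitor can appear inactive against *C. neoformans* in air and still inhibit it in CO2. Triazoles gain potency too, probably because the membrane is remodelled, but few compounds have been checked, so test all ten in both atmospheres.

Make duplicate dilution plates in RPMI with 165 mM MOPS at pH 7, omitting serum and Tween. Inoculate to 1,000 cells/mL, and incubate one in air and one in 5% CO2, both at 35°C for 72 hours. Provided the drug-free wells grow properly, shortlist on potency in CO2.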